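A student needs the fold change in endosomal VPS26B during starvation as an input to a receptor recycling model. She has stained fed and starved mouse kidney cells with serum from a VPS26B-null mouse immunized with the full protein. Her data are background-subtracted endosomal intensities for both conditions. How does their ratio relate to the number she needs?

Let T be VPS26B abundance and P be that of its endosomal paralog, VPS26A. Bound antibodies add, so a linear model gives intensity S = k(T + rP), with scale k and relative cross-reactivity r. Self-tolerance in the immunized mouse does not guarantee r = 0.

Her ratio is therefore (T₂ + rP₂)/(T₁ + rP₁). As T approaches zero, it becomes P₂/P₁, the wrong protein's fold change.

She should first blot these very cells for both proteins against purified standards, then stain matched VPS26B-null cells, fed and starved. If that staining vanishes, rP is negligible and her ratio estimates T₂/T₁.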